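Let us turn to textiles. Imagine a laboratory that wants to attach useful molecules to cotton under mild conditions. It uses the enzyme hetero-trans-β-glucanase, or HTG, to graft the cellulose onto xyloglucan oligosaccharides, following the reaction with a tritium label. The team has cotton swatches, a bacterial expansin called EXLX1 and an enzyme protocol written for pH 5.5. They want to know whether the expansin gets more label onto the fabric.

You might be tempted to follow that protocol and simply add expansin. But you would be testing it just where its help is hardest to see. At HTG's optimum of 5.5, stimulation is negligible. It is greatest at 4.5 and moderate around 6 to 6.8, and nobody knows why.

So prepare swatches with and without expansin, in triplicate, at all four values. Wash off unattached label, count, and subtract blanks made with inactive HTG. Now divide the expansin counts by the buffer counts. The largest repeatable ratio, with counts comfortably above background, marks your assay pH. The evidence is limited, so let the fabric confirm the pattern.

What else goes into every tube? You need bovine serum albumin, at 0.33 mg/ml. HTG seems to get stuck on cellulose, and any protein that prevents this could pass for a helper. Expansin's real effect survives a large albumin excess, so test that too.

Remember that this ratio tells you whether expansin helps. For choosing production conditions, you must also compare the total label attached.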